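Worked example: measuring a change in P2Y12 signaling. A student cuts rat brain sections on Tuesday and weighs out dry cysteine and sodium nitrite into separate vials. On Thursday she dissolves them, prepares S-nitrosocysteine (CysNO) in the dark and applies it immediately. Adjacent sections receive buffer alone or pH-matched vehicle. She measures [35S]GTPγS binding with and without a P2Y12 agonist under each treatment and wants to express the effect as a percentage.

Stimulated binding reflects everything in the solution applied to a section, including whatever a donor has decomposed into. This matters when an old S-nitrosothiol solution is used as a negative control. CysNO left in light and air can suppress receptor responses almost completely, although the responsible species is unknown and the evidence is limited to one aging condition. Such a stock needs testing as a separate treatment.

In this example, only the separate dry ingredients waited until Thursday. The donor was formed immediately before use, and neither control contains spent donor. The ordinary calculation is therefore appropriate.

Subtract each treatment's own basal binding, because fresh donor can raise it. Then calculate percent of control as 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Apply the same formula to the vehicle, which should lie near 100, and summarize across animals. A donor value reliably below the vehicle value means that fresh CysNO reduced the P2Y12 response. Assigning a chemical mechanism would be a further step, using thiol reversal and other fresh donors.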